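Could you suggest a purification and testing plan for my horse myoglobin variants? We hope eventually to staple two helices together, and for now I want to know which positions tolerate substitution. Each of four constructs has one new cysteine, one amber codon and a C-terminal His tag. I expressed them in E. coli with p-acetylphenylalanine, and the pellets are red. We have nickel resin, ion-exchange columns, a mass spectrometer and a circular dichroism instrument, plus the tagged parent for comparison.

The misleading oligomers associated with His tags and nickel purification arise in proteins carrying a cysteine-reactive residue, specifically chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. Your p-acetylphenylalanine carries a ketone and does not alkylate cysteine or histidine. Go ahead with nickel purification, which also excludes chains truncated at the amber codon.

1. Lyse each pellet cold in 50 mM sodium phosphate, 300 mM NaCl, 10 mM imidazole, pH 8.0, and spin out the debris.
2. Apply the supernatant to equilibrated nickel resin. Wash with the same buffer containing 20 mM imidazole, then elute with 250 mM imidazole.
3. Combine the red fractions and desalt thoroughly into 50 mM potassium phosphate, pH 7.0. Leftover imidazole can bind the heme and alter its spectrum.
4. Examine the variants and parent by SDS-PAGE with and without reducing agent. A dimer that disappears on reduction points to an ordinary disulfide between the new cysteines. If you find one, reduce and desalt that sample before continuing.
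5. Measure intact masses to verify full-length protein with both substitutions. Expect the calculated mass, since no staple can form. For the same reason, you need no incubation to encourage closure.
6. Record absorbance spectra with all samples in the same heme oxidation state. Compare each ratio of Soret to 280 nm absorbance with the parent's, allowing for the new residue's ultraviolet absorbance.
7. Follow thermal unfolding at 222 nm, keeping concentration, buffer and heating rate constant. Repeat the melts so that you can distinguish real differences from scatter.
8. Favor the pairs that best preserve melting temperature, heme content and any activity you need.

You can read these results at face value as a measure of how well each pair accepts these substitutions. Whether a pair will also form a useful staple is a separate question for the later constructs. The present ones need no recloning.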